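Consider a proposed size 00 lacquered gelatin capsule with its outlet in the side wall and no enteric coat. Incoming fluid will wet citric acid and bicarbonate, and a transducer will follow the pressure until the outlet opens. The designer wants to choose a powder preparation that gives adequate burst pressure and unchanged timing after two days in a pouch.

A burst occurs when rising pressure, P(t), meets outlet strength, S(t). If S were constant, slower gas production would postpone the burst without lowering it, and drying the acid would be harmless.

Yet in non-enteric size 000 gelatin capsules, drying delays bursting and removes over half the pressure. This suggests that S falls with time, probably through soaking, possibly through prolonged loading. The smaller design needs checking for the same loss.

First, make dried-acid and undried-acid capsules on one day and measure their burst times and pressures. If dried-acid pressure is adequate, use dried acid, assembling and pouching at 15–19% relative humidity.

Otherwise, separate wetting from loading. Soak empty, vented, non-enteric capsules in simulated intestinal fluid with pancreatin at 37 °C, one group for each burst time. Inflate both rapidly to failure at the same rate. Clearly weaker outlets after longer soaking show that soaking contributes. If both groups stay strong, suspect load.

Since timing must hold, keep acid and air dry, and try shielding the outlet in the first case or reinforcing it in the second.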